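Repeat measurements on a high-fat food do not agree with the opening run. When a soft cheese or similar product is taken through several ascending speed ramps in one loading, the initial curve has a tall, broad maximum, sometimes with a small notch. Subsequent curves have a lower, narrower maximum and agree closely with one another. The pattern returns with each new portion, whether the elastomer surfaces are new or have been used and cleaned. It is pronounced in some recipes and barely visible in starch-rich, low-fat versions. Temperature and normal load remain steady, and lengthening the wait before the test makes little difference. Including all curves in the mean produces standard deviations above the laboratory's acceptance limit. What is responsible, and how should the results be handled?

The most likely cause is that the first ramp irreversibly changes the sample. Initially, the contact sees an intact protein network containing fat droplets. Sliding appears to break this down and coalesce the droplets, leaving a fat-rich film that lowers friction on later ramps. This explains why each fresh portion restores the pattern and why starch-rich, low-fat recipes barely show it. The notch may mark the onset of coalescence, although friction alone cannot establish that. Look for it before smoothing, since even the first curve may describe altered material beyond it. Elastomer running-in and incomplete equilibration are unlikely, since neither surface history nor waiting matters.

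Report the mean first ramp as the representative curve, with no running-in after loading. It is closest to the intact product, though not necessarily a better predictor of mouthfeel. Average each later ramp separately to describe the worked product. Pooling them with the first counts a systematic change as random error, while discarding the first can understate both friction and the differences between recipes. The fractional drop in peak friction from ramp 1 to ramp 3, (μ₁ − μ₃)/μ₁, is also useful for comparing shear stability.

Use at least three independent loadings, preferably five, with four ramps each. Calculate standard deviations between loadings and apply the acceptance limit to each ramp number separately, because ramps within a loading are not independent replicates. Existing data can be reprocessed this way if the individual curves were saved. Keep the portion size, loading technique, ramp duration and maximum speed fixed, and clean with detergent between portions.

To confirm the cause, run one ramp, rest the sample in place for ten minutes, and repeat. A peak that stays low indicates a lasting change, while partial recovery indicates some reversible rebuilding of structure. Microscopy of fresh material and residue from the track, ideally with a fat stain such as Nile red, should reveal any coalescence.

If first ramps alone still exceed the limit, standardise handling further and set a separate limit from their measured repeatability. Where only one routine value is allowed, use the first ramp. Use the later ramps only if the sheared film is your subject, and label the result as pre-sheared.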